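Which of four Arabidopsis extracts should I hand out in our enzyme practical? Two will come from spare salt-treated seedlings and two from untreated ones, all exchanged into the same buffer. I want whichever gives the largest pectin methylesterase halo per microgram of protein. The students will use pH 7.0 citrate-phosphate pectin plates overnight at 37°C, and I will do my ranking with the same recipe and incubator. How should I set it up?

The first thing most people would try is loading all four side by side and picking the biggest halo, and here that is right.

That comparison falls short when someone uses it to decide whether salt affects the enzyme or pectin in a living plant. Extracts from treated and untreated Arabidopsis have similar activity, even though adding sodium salt to the gel strongly raises the reading and treated seedlings' soluble pectin gives stronger de-esterification signals. That question calls for gels at two salt levels and a pectin blot. You, however, are testing under exactly the conditions in which the extracts will be used. Whatever makes a halo large for you will also act on the students' plates.

1. Measure protein in each extract after the buffer exchange. Dilute them to a common concentration with that buffer, so every well receives the same volume.
2. Prepare the class gel. A workable recipe is 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Pour to an even depth and punch identical wells.
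3. Boil and cool a little of each extract, to show any staining that doesn't come from active enzyme.
4. Load 5 µg protein per well. Put all four extracts and their boiled controls on each replicate plate, so plate differences don't favour one batch.
5. Cover the plates and incubate them overnight at 37°C.
6. Stain as the students will, for example with ruthenium red, and rinse all plates alike.
7. Photograph them with a ruler and measure halo areas using the same edge criterion throughout. Check the boiled wells, then rank the extracts by mean area.

Don't be surprised if the batches are close. Hand out the one with the largest consistent halo, and if the leaders are tied within replicate scatter, choose the one you have most of.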